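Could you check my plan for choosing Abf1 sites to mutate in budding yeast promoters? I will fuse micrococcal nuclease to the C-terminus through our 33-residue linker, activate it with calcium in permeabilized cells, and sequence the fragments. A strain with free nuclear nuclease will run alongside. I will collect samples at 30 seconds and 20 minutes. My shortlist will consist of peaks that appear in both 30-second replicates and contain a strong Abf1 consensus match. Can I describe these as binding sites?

Yes, you can. The peaks that need caution in this assay, ChEC-seq, are those that emerge after long digestion and have poor motifs. They could mark brief binding or just nonspecific cutting in open chromatin near a strong site, so they require independent evidence. Your shortlist contains only early, reproducible peaks with strong motifs, so that doubt does not touch it.

1. Keep your 33-residue linker. Digest the permeabilized cells with 2 mM calcium at 30°C, and stop at about 30 seconds.
2. Count fragment ends at each base, and multiply by genome size divided by the number of mapped fragments.
3. Scale the matching free-nuclease sample in the same way, and subtract it.
4. Call peaks, and retain those shared by both replicates that contain a motif match at p < 0.001.

Expect cleavage on both sides of the motif, which is normal for this fusion. The 20-minute sample contributes nothing to your selection, so you can omit it. Report the shortlisted peaks as Abf1 binding sites, and go ahead with designing the mutations.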